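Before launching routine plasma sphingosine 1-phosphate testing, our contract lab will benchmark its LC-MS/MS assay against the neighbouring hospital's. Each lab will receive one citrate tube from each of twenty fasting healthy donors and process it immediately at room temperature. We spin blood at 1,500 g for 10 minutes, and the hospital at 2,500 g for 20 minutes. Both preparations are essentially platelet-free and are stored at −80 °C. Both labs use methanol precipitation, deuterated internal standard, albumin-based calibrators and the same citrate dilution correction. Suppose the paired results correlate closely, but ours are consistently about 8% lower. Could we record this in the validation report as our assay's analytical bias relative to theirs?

To call the 8% analytical bias, we need both assays to have received plasma with the same S1P concentration. Pairing takes care of donor variation, and the anticoagulant, dilution correction and storage all match. But each lab prepares its own plasma, so we have changed the centrifugation along with the assay.

Our first suspect would be residual platelets, which carry plenty of S1P. Both preparations are essentially platelet-free, however, and carryover from our gentler spin would tend to make our results higher. We can set that aside.

What about S1P released before the cells were removed? Red cells hold a large pool and continually export it to albumin and HDL, so plasma S1P rises while blood stands at room temperature. The hospital's plasma stays with its cells about ten minutes longer, although packing reduces their contact. Its harder spin could also promote some platelet release. Either effect would raise the hospital's values, and neither would show in a final platelet count. Results are mixed across labs, though, on whether longer, harder spins actually raise plasma S1P. With plasma S1P of roughly 0.5 to 1 µM, we need only 40 to 80 nM extra to explain the gap, a small fraction of the cellular pool. We cannot say that processing contributes that much, but we cannot dismiss it either.

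A real analytical difference is also plausible, since calibrator stocks could easily differ by 8%. Deuterated internal standard corrects for extraction and ionisation, but not for a misassigned stock or S1P released in the tube. Close correlation does not separate these explanations, because both preserve the ranking of donors.

We would therefore risk attributing a sample preparation effect to our assay. We should split a single plasma preparation from each donor, send frozen aliquots to both labs, and report that comparison as the relative analytical bias. The present 8% can be recorded only as a difference between the two complete workflows.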